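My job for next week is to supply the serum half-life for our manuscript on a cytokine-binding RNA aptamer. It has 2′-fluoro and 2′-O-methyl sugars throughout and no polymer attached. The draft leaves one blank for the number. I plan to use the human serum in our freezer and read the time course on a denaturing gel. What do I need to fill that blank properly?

One number from our freezer stock would say too little. A molecule like ours can last a day in one human serum and be half destroyed within an hour in another. A reader could repeat my work perfectly and get a tenfold different answer.

I'll obtain three additional, separate sera and treat them exactly like ours, with no heat inactivation. Duplicate reactions will sit at 37 °C, with aliquots taken at 0 and 15 minutes, then 1, 4 and 24 hours. Dividing each full-length band by its starting intensity gives me the decay curve. Where it never falls to half, I can claim only a lower limit.

I also want pegaptanib's oligonucleotide, without its polyethylene glycol, in parallel tubes. If both molecules vanish quickly, the weakness isn't unique to ours. Outlasting it won't justify writing "suitable for systemic use", since that drug goes into the eye.

Should the sera differ severalfold, I'll try a table with a row for each and say whether the two aptamers stay in the same order. The blank stays empty until I have all four sera measured.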